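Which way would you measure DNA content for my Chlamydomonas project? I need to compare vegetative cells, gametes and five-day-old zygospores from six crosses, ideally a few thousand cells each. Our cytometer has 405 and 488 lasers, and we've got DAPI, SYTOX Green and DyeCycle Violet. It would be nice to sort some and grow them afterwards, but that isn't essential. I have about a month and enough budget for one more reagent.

I'd use SYTOX Green on fixed, RNase-treated cells with the 488 laser, and spend the budget on RNase A. Fixation lets you extract chlorophyll, which otherwise interferes.

- Fix in 3:1 ethanol:acetic acid for an hour, wash with ethanol until pale, and rehydrate in PBS.
- Digest with 0.1 mg/mL RNase A for two hours at 37 °C.
- Stain equal cell numbers with 0.5 to 1 µM SYTOX for 30 minutes.
- Run slowly on a linear scale, gating out doublets. Use gametes as your 1C reference, and sample synchronized vegetative cells early in the light period, before multiple fission.

Pilot the zygospores in week one, because they clump and their walls resist staining. They should be 2C, but check microscopically for evenly stained nuclei and adhering gametes, and run an unstained control. If they stay dim, try brief bead beating to crack the walls or release nuclei. Failing that, measure DAPI intensity in squashes alongside gametes, accepting hundreds of cells.

DyeCycle Violet is only worth testing if you must sort live cells by DNA content, and is unlikely to penetrate mature zygospores. For regrowth, sort an unfixed aliquot by scatter and chlorophyll fluorescence onto TAP agar.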